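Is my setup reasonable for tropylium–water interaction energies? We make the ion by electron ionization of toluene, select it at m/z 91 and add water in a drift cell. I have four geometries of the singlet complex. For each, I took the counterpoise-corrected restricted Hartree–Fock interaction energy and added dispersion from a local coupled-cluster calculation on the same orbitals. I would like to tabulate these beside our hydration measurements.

Yes, that is standard closed-shell HFLD. The choice of reference becomes an issue for open-shell species, such as the toluene radical cation you start from. There, only dispersion needs restricted orbitals, and you would default to unrestricted Hartree–Fock for the reference energy unless spin contamination proved strong.

Your selected ion has lost a hydrogen atom and has no unpaired electrons, and water has none either. Restricted Hartree–Fock is therefore right for both terms. Keep ΔE_int = E_RHF(complex) − ΣE_RHF(fragments) + E_disp, and tabulate the values as electronic interaction energies.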